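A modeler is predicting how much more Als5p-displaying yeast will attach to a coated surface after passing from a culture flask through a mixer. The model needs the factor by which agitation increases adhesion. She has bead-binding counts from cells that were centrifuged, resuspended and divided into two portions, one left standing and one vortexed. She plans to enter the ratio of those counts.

Let U be binding in culture. Pelleting and resuspension activate Als5p by a factor p, so the standing portion gives S = pU. Vortexing contributes another factor, v, giving V = vpU. Her ratio, V/S = v, cancels p, whereas the model needs V/U = vp. Because p can approach two, she could underestimate the factor by nearly half.

U must therefore be measured. Grow cells in buffered medium and assay them directly, uncentrifuged, alongside S and V in that medium. Any buffer exchange must first reproduce U. Evidence on p is narrow, so determine it locally as S/U.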